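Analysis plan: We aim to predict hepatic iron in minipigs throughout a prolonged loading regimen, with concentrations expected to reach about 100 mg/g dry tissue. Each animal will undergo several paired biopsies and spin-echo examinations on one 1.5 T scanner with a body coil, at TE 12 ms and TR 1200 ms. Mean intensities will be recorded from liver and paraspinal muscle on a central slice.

Each recorded intensity combines the tissue's own signal with a scale factor shared across the image. The customary liver/muscle ratio removes that factor at the price of including muscle variability. On a stable scanner the price can exceed the benefit, chiefly with short TR and iron under about 34 mg/g, possibly because muscle recovers little signal between excitations. Our TR is 1200 ms, where the reference does no apparent harm and may help slightly, and this timing suits our wide range. We will therefore use the ratio as usual.

We will calculate R as liver mean divided by muscle mean, from regions of about 10 × 10 mm free of vessels and artifacts. The model will be ln(iron) = a + b × R, with a random effect for animal and residual variance depending on R. Predictions will be exp(a + b × R).

Because such calibrations have had little independent validation, we will hold out one animal at a time and report percentage disagreement with biopsy.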